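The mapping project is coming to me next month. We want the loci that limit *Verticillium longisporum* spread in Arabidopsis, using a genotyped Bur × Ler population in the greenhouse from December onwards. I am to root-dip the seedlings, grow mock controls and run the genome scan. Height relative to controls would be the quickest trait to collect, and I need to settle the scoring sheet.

Height would send me after the wrong loci. Colonisation and inoculated height map to different places in this cross, and in winter the more colonised families tend to be less stunted, probably because slow developers are both less colonised and more stunted.

My sheet therefore needs three separate traits: height, mock days to maturity, and percentage of shoot tips with outgrowth on agar at first silique maturity. I will map resistance from outgrowth, retaining the *erecta* dwarfs and keeping an unadjusted scan, since correcting for maturity could hide linked resistance loci.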